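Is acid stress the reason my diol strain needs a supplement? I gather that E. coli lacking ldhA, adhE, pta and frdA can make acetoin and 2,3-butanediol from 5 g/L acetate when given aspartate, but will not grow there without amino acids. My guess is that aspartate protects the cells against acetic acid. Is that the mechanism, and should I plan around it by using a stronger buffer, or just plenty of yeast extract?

The benefit is real, but its cause has not been settled. Acid protection is one candidate. Aspartate might also be making up for a growth defect caused by the deletions, since the parent uses acetate unaided. You therefore cannot count on buffer to replace it.

Yeast extract at 10 g/L does give good aerobic growth, but it also supplies almost all of this strain's diols. Subtract a culture without acetate and hardly any production remains.

Plan around the recipe that works. Use defined medium containing 5 g/L acetate, B vitamins and a single initial 0.88 g/L of aspartate. Halving that dose mostly fails, and so does replacing it with malate, succinate or oxaloacetate. Run the same medium without acetate alongside, sum acetoin and butanediol in each, and take the difference. Flasks give around 0.25 g/L net, after removing a background of just under a third of the total.

Whatever the mechanism turns out to be, leave out the yeast extract and put in the full aspartate dose.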